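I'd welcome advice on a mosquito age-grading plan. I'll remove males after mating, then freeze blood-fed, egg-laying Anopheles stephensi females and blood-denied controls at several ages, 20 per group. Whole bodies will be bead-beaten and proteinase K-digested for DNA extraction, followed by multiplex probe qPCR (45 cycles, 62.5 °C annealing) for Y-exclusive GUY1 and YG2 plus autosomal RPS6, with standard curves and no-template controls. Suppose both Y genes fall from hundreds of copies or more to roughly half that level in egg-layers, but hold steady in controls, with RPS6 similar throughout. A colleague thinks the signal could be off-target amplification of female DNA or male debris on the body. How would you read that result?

Let's ask where a female could get Y-chromosome DNA. Her own genome has none, but after mating her spermatheca holds sperm, about half of which carry a Y. A whole-body extraction includes that store. She spends sperm as she lays eggs, and with the males removed she can't replace them.

Now we can test off-target amplification. Forty-five cycles can bring up stray late signals, but hundreds of copies lie well above that background. Female DNA would have to fool two separate primer-and-probe sets, and then halve in both only in egg-layers while RPS6 stayed level. Background from her genome should track RPS6, so this fits poorly. No-template controls don't test female DNA, but a few virgin females would settle that directly.

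Male debris is physically possible, since a scale or leg fragment could carry Y DNA. However, it would need to supply hundreds of copies consistently, persist on controls as they age, and disappear selectively from egg-layers. Contact with water during laying might remove some, but we would expect debris to be patchy and to wear off in both groups. It is unlikely to be more than a small contribution beside a sperm store.

We might also wonder whether blood feeding reduces extraction yield or inhibits PCR. A twofold effect would be about one cycle, and it should shift RPS6 in the same wells too. We don't see that.

So we would read this as stored sperm being depleted by egg laying, with roughly half used, and neither of your colleague's alternatives explains the pattern well. For age grading, the steady controls tell us that the marker follows reproductive history, so an old female that has never laid will look young. It should distinguish groups better than individuals, because females start with different sperm loads.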